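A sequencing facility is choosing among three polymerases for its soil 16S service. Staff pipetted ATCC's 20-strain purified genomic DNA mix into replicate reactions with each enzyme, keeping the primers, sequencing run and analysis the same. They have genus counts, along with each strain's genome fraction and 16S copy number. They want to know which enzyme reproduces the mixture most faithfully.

Reads from cells reflect abundance times DNA recovery times 16S copy number times amplification efficiency. Recovery can be peculiar to a whole-cell product, which is why ranking extraction kits takes two independent mocks.

Here the input is purified DNA, so recovery drops out. With genome fractions f and copy numbers c, unbiased amplification gives expected shares e = fc / Σfc. Sum these by genus and compare them with observed shares o, using Bray-Curtis dissimilarity, ½Σ|o − e|. Only the enzyme varies, so rank on this one standard as usual and choose the consistently lowest score.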